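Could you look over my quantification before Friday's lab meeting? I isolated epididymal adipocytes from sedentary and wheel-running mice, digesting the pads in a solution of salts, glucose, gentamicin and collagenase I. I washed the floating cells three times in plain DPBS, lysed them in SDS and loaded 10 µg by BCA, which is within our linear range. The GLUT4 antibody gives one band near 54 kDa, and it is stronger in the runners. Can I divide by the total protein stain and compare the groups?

A rushed calculation would understate GLUT4 if the cells had been digested with bovine serum albumin. That additive lingers despite repeated washing, inflates measured protein and can produce a misleading band at 60–65 kDa, so it is best left out when cells are lysed directly.

Your digestion and wash solutions contained none, so there was none to carry over. Go ahead as you proposed. Subtract background, divide each 54 kDa band by its lane's total protein signal, and compare runners with sedentary animals, treating each mouse as one replicate.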